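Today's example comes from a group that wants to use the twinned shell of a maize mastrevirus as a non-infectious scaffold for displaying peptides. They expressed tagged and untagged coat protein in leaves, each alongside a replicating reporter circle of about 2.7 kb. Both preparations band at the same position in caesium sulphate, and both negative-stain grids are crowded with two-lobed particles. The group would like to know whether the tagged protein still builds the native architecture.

With genome-length DNA, two complete isometric shells can sit side by side without ever fusing. We call these doubles, and a protein that cannot build the geminate interface may still make plenty of them. Shared DNA probably holds them together, although that is an inference. The gradient won't expose them, because density mainly reports the ratio of protein to DNA.

So look at the waist of each pair. A true geminate has a straight dividing line across its full width. A double has two rounded outlines and no such line. Fix your criteria on the untagged protein, then score identically handled samples blind. Count geminates as G, doubles as D and singles as I, and list ambiguous particles separately. Report G/(G + D + I) and G/(G + D). Expect some doubles even in the control.

If true geminates are as frequent with the tag as without it, the tag is tolerated. If only the control has them, the tagged protein makes shells but cannot join them properly. Counting every pair could have given you the same answer in both cases.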